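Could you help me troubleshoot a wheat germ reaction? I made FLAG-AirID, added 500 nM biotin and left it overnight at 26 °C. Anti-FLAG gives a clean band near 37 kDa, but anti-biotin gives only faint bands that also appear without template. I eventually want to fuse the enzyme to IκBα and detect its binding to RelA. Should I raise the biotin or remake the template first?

Neither is needed yet. Your result is expected of active, unfused AirID, which lacks the self-biotinylation band familiar from BioID and TurboID. More biotin might expose a trace, as the evidence is too sparse to exclude that, but another blank would tell you nothing. Change the protein you are watching.

First, incubate your enzyme with biotin, ATP and an AviTag substrate easily resolved from 37 kDa. Include a reaction without enzyme. Enzyme-dependent biotin on the substrate proves catalysis, though not proximity labelling.

Next, make AirID–IκBα and mix it with RelA for one hour at 26 °C. Add 500 nM biotin, incubate for three hours, and look for biotin at RelA's size. In parallel, replace the fusion with free AirID, and replace RelA with a non-interacting protein. Keep your no-template lane to identify endogenous bands. Adjust the time until RelA is clear and the controls stay near background.

The fusion may also light up, but RelA is your readout. If the AviTag substrate is labelled and RelA is not, examine binding, fusion orientation and lysine accessibility.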